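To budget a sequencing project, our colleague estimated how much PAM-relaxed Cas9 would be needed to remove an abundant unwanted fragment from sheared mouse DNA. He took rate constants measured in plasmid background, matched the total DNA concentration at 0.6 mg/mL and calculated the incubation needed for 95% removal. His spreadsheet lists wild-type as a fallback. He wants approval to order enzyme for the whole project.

Most people would likewise solve t = −ln(0.05)/k using the available rate. That calculation assumes that cleavage goes to completion and that plasmid represents the real sample. Both assumptions are doubtful. This much sheared genomic DNA can leave a relaxed variant with no visible activity. The fallback is also at risk, because wild-type may cut almost as quickly as it does in plasmid but stop with most target remaining.

Hold the order until he has titrated the mouse DNA itself, alongside a separate plasmid series, at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. He should add enzyme last and measure the absolute fraction cut from the first seconds out to two hours. One or two exponentials, with unconstrained amplitudes, will describe the curves. If the amplitudes total less than 0.95, the fit predicts no incubation that meets his goal. Flat curves call for less DNA.

The size of the effect in this mouse preparation is unknown. He should cost the project from a dilution that actually achieves 95% removal.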